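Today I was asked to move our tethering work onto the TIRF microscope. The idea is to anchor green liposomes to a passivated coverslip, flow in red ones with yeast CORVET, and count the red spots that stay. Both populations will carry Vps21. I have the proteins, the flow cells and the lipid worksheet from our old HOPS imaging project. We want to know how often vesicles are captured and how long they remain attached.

Changing the detector won't change what CORVET needs from a membrane. The worksheet's 1–2 mol% PI3P would probably leave me few captures to count, even with healthy protein. I'll put 10 mol% long-chain PI3P in both populations and subtract the increase from PC. Everything else in the dilinoleoyl vacuole mimic stays, including soy PI, PS, PA, ergosterol and diacylglycerol, because a stripped-down PC/PE bilayer fails even at that dose. The number is only loosely established, so I'll check capture against PI3P content in our chambers, with Rab-free vesicles as the baseline.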